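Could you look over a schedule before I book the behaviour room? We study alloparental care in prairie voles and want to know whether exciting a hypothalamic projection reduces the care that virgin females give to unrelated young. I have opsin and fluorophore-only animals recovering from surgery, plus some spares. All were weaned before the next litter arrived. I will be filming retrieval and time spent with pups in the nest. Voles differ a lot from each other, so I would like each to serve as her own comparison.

Most people would start with a few laser-free tests to get a steady baseline. The trouble is that those tests teach parenting. In virgin mice, a single unstimulated first meeting with pups can leave care resistant to later activation of perifornical urocortin-3 neurons. If voles behave similarly, your baseline could remove the effect you are after.

That evidence is limited and concerns one mouse circuit. Use your spares to pilot both starting orders, and see whether females that start without light are harder to suppress, particularly in retrieval latency. Unless the pilot argues otherwise, proceed as follows.

First, allow no pup contact before testing, including any screen for spontaneous carers. Accustom the voles to the room and cable alone.

Second, give every female light at her first encounter, none at her second and light again at her third, with constant gaps of perhaps a day. The middle session supplies her own comparison. Fluorophore animals get exactly the same treatment. Counterbalancing would put half your animals at the same risk as a baseline.

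Third, keep encounters short. The mouse settings, which your pilot should check, are two pups aged one to four days placed opposite the home nest for five minutes from first snout contact. Remove them promptly, and end the test at once after any bite.

Fourth, log the number retrieved, latency, nest time with pups and investigation bout length. A vole that never retrieves stays in the data with a censored latency.

Fifth, analyse the group-by-session interaction. Look for controls getting better while opsin females fall back in session three. A dull first day is no reason to quit.

Finally, verify control improvement, rule out locomotion, expression and fibre position as explanations, and compare groups in the middle session for carryover. A third-session deficit could reflect either acute or accumulated stimulation.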